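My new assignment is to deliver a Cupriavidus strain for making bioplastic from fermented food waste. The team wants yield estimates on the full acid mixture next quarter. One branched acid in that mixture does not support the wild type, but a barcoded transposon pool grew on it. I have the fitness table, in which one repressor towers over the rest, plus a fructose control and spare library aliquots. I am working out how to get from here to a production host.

I should build the top repressor deletion, a second repressor deletion, and their combination in the first round, before anyone measures yield. Fitness is roughly log2(final/initial abundance), with the typical gene set to zero. Here the typical mutant does not grow, so a towering score could describe a uselessly slow strain. Another repressor might restrict the remaining steps, and single insertions cannot show me what removing both would do.

First I will thaw the library and screen related acids beside the target and fructose, including some that the parent handles well and some that it handles badly.

My shortlist will contain every regulator with target fitness above 1 and a t-score above 4. I will promote those that score strongly on a related acid but not on fructose. Next I will check neighboring operons and the targets of homologs. A regulator scoring positively beside catabolic genes scoring negatively is probably their repressor. I want two that cover different steps, perhaps activation and oxidation. To map those steps I will use acids that the parent grows on, because a takeover by one mutant can mute the other scores.

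Then I will make the three in-frame deletion strains and defer unsupported hits. This is where I must hold firm: the double gets built even if both singles look dead on the target.

All three go into replicated growth curves with wild type on the target and each related acid. I will judge lag, rate, and final density, and watch for a deletion that harms growth on another feed component. I will also measure the disappearance of each acid from the real waste. The sole-carbon tests stay, since one acid could induce the enzymes for another.

None of this supplies a missing enzyme. The support for pairing is narrow and its mechanism is unconfirmed, so if a single performs as well as the double, that single goes to the yield runs.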